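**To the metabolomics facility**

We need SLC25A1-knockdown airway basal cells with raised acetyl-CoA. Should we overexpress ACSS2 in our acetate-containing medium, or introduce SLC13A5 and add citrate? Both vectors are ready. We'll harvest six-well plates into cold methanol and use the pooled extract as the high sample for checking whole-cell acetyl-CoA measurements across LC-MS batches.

**Reply**

Making a metabolite by an alternative route is risky when a cellular process has to use it, probably because routes supply different pools. In these very cells, ACSS2 with acetate worsens ciliated differentiation, whereas transporter plus citrate partly restores it.

Your cells, however, only have to yield an extract. Extraction merges any pools, and raising the total is exactly what ACSS2 does here. No fate decision depends on the source.

Take the ACSS2 option in your existing medium. Quench quickly, keep everything cold, pool the extracts, and freeze single-use aliquots at −80 °C so that we can run one with each batch.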